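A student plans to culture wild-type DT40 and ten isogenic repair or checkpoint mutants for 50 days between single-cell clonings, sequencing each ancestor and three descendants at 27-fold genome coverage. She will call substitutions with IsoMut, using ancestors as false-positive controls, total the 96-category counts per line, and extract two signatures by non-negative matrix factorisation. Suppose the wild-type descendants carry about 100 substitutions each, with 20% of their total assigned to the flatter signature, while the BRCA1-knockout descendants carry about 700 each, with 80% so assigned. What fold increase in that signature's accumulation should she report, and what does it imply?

The comparison needs absolute numbers of mutations, so each percentage must first be multiplied by its line's total. Wild-type descendants carry about 100 × 0.20 = 20 substitutions from the flatter signature, whereas BRCA1-knockout descendants carry about 700 × 0.80 = 560. Both accumulated over 50 days, so the ratio of rates per day is 560/20 = 28. The sevenfold rise in total burden and the fourfold rise in share each capture only part of that change.

Could totalling the clones before factorisation distort the result? It would matter if one aberrant clone supplied most of a line's mutations, but the descendants within each line have similar burdens and share a genotype and culture period. Pooling actually helps, because 100 substitutions spread across 96 categories give a very noisy spectrum. The small wild-type contribution is the least precise term, so the ratio should be quoted as approximate.

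The other signature rises only from about 80 to 140 substitutions, or 1.75-fold. The flatter signature therefore accounts for 540 of the 600 extra substitutions per clone, which is 90% of the excess.

She should report a roughly 28-fold increase in accumulation of the flatter signature. This implies that BRCA1 normally suppresses a process that generates a broad range of substitutions, consistent with greater reliance on error-prone lesion bypass or repair when homologous recombination is defective.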